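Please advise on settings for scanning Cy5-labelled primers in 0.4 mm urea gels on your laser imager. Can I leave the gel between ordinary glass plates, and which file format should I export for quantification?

Use the Cy5 channel, which on a Typhoon-style imager means the 635 nm laser and a 670 nm bandpass emission filter. You can usually leave the gel between ordinary glass plates, since their autofluorescence is fairly low in the red, although low-fluorescence borosilicate is better for faint bands. Quantify from the native 16-bit file, usually .gel, or an unscaled 16-bit TIFF.

1. Rinse the outside of the plates with water and then ethanol, and dry them with lint-free tissue, because dried urea and dust cause speckles.
2. Set the focal plane to +3 mm for a gel between standard plates, or to the platen for a bare gel. Use the plate supports if your instrument has them.
3. Prescan at 200 µm or coarser with the photomultiplier at about 500 V. Adjust it until the strongest band, usually unextended primer, is comfortably below saturation.
4. Take the final scan at 100 µm, or 50 µm for closely spaced bands, keeping the settings constant between gels you want to compare. Around 10 to 100 fmol of primer per lane is normally plenty.
5. Subtract local background and calculate extension as product signal divided by product plus remaining primer, which corrects for loading.

ImageQuant reads .gel files correctly, but their values are square-root encoded, so in Fiji make sure they have been linearised, for example with the Linearize GelData plugin. Keep JPEG and 8-bit exports for slides.

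If the background is high, or your imager cannot focus through the glass, transfer the gel onto plastic wrap and scan it at platen level. Either way, scan promptly, before the bands diffuse. There is no need to fix or dry it.

Make your formamide/EDTA loading buffer with Orange G or no dye, since xylene cyanol and bromophenol blue show up in the Cy5 channel and can obscure products. You can run them in a spare outer lane to track migration.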